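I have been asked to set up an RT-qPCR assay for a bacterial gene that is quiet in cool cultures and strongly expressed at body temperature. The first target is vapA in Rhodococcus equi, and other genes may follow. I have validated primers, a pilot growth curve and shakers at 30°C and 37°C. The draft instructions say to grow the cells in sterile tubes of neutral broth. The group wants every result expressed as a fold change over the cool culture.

Everything will be divided by the cool culture, so I need that culture to be truly low. "Sterile tubes" will probably be read as disposable plastic, and some plastic raises vapA mRNA roughly 70-fold at 30°C. That would flatten a contrast of a couple of hundredfold to about threefold. Choosing another brand won't protect me, because even lots of one product differ.

First, I'll write "glass" beside every growth vessel, starters included. Starters will grow overnight in brain heart infusion at about pH 7, 30°C and 200 rpm. I'll dilute them to an OD600 of 0.1, with 3 ml in each loosely capped 16 mm glass tube. I need three independent cultures at 30°C and matched glass controls at 37°C.

Next, I'll use the growth curve to harvest at the same phase, confirm that the pH hasn't fallen and stabilize the RNA promptly. A quick spin in plastic is fine, but live cells mustn't wait in it.

For each gene, I'll calculate Q = A^(Cq of the 30°C glass culture − Cq of the test culture), where A is the measured amplification factor per cycle. Then I'll divide the vapA Q by the geometric mean Q of gyrB and gapdh, provided both are stable.

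I expect a temperature contrast on the order of a hundredfold, with low but measurable transcript and no VapA immunoblot band at 30°C. Our own replicates will set the acceptance limits. If the gap is small, I'll check the vessels before touching the primers.

If we must use plastic, I'll compare several tubes per lot with glass at 30°C, matching fill and shaking, and accept and record only lots that agree within replicate variation.

The evidence for this effect is narrow, and its size in flasks or exponential cultures is unknown. For later genes, I'll test both materials before assuming any bias.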